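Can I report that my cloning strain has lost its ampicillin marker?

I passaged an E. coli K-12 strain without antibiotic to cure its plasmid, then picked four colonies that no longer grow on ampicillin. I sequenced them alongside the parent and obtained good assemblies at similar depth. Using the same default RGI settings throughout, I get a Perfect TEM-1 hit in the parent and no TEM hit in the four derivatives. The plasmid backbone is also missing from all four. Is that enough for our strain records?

Yes, that is enough. An empty default RGI result can mislead when an isolate carries a variant that differs from CARD's reference, especially in a poorly represented species. A few amino acid changes may leave an intact gene just below its bitscore cutoff, making it a hidden Loose hit. In that setting, you would display Loose hits, assess identity and coverage, and compare with ResFinder.

Your parent, however, gives a Perfect hit. The very protein you are tracking matches the reference exactly, and you have shown that your pipeline reports it. The four colonies descend directly from that parent, so a retained copy would be reported in the same way. There is no unfamiliar variant here for the cutoff to exclude.

Go ahead with the default results. The missing backbone and the loss of growth on ampicillin both agree with curing. Enter the derivatives as plasmid-cured, with "TEM-1 not detected," and note the RGI and CARD versions, the settings, and the parent as your positive control.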